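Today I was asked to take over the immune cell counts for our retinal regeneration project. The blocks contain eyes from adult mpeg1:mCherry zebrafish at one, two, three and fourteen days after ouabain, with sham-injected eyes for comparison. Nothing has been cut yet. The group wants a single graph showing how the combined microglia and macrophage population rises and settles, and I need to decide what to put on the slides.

My main decision is what qualifies a cell for that graph. Red fluorescence would serve in the shams, where essentially all leukocytes have it, and might serve after regeneration. On days one to three, though, many macrophage-like cells have no detectable mCherry. I would be shaving down exactly the rise we care about. Insisting on double labelling would lose the same cells, and I cannot assume an mCherry antibody would recover them. L-plastin alone will be my criterion throughout.

I will section at 5 µm and put the neighbours aside. After a 30-minute block in 20% goat serum, I will leave titrated rabbit anti-zebrafish L-plastin on overnight, then give one hour of green secondary and a DAPI counterstain. I must not mistake red photoreceptor autofluorescence for reporter.

For each fish I need three or four non-adjacent sections. My outline will run from the base of the outer nuclear layer to the base of the ganglion cell layer, or to the limit of dense DAPI where that layer has gone. One intact nucleus with L-plastin around it is one cell, and any pyknotic nuclei it has eaten add nothing.

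The graph will show 100 × count / length in µm, traced along the outer nuclear layer's base, because these retinas swell and then thin. Beside it I will plot 1 − (double-positive cells / L-plastin-positive cells). The shortfall rests on limited evidence and has no established size, so I want a value for each day. I will not label the negative cells as recruited.

The spare slides are for Mpx and H&E at every time point, since my Mpx antibody is also rabbit. I expect few neutrophils, with their banded or segmented nuclei, and mostly irregular cells full of vacuoles and debris. If that holds, my axis can read microglia plus macrophages, as an approximation. Otherwise I will subtract neutrophil density or label it total leukocytes.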